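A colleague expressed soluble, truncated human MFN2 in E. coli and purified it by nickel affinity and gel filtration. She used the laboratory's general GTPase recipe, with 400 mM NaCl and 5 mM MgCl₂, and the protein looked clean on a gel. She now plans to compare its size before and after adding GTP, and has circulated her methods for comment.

This batch is probably mostly dimeric already, because MFN2 retains bacterial nucleotide in those buffers. That would hide the response to GTP. She should repeat the purification without magnesium, using 1 M NaCl for lysis and Ni-NTA and 800 mM NaCl for overnight dialysis. The 5 mM MgCl₂ and 150 mM KCl belong only in the gel filtration buffer. She should change both salt and magnesium, as neither change has been tested alone. Before adding GTP, she should confirm monomers by light scattering and empty sites by HPLC of a denatured aliquot.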